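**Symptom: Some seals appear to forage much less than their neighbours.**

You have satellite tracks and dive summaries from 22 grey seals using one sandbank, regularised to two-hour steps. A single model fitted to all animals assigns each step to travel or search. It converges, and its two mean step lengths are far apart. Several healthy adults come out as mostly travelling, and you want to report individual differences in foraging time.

**Possible cause:** Those adults may search loosely around patches. With only one search state, part of that movement is scored as transit. The shortfall can be negligible in one seal and tens of percent in another, so no common correction works. Convergence and distinct means do not exclude this.

**Remedy:**

1. Fix non-diving intervals and location gaps over six hours as separate known states.
2. Fit pooled hidden Markov models with two and three movement states, using gamma steps, zero-mean wrapped Cauchy angles and about 25 random starts.
3. Name the three states focused search, broad search and transit, from slowest and most winding to fastest and straightest.
4. Map both classifications. Keep the third state if it forms a coherent pattern and leaves only fast, directed movement in transit. Otherwise keep two. BIC tends to favour extra states and cannot decide alone.
5. Check that seals enter and leave focused search through broad search.
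6. Report focused, broad and total search per seal, and see whether the differences remain.

**Limit:** Broad search may include slow travel. Foraging remains putative without accelerometer or video confirmation.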